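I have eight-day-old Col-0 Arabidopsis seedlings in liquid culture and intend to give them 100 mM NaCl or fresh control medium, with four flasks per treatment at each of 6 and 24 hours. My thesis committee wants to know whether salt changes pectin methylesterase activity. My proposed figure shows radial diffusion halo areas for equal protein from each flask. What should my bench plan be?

Expect that figure to show similar activity in both groups, and do not take it as the committee's answer. Salt-treated Arabidopsis seedlings yield extracts much like the controls, even though their water-soluble pectin gives stronger signals for partial de-esterification. Salt present during the assay, meanwhile, strongly increases measured activity. Your figure would miss both effects.

1. Divide each harvest between protein extraction and preparation of alcohol-insoluble residue. An extraction buffer containing 500 mM KCl works. Run your intended comparison and label it "extractable activity".

2. Pour gels containing 1% agarose, 0.1% highly esterified pectin, 50 mM Na₂HPO₄ and 12.5 mM citric acid, pH 7.0. Supplement one set with 100 mM NaCl and the other with water.

3. Put the same control extract on both sets, at 5 µg protein per well in equal buffer volumes. Give each gel a boiled-extract well. Stain after a night at 37°C and measure the areas, expecting larger halos with added salt.

4. Boil 2–3 mg of each residue twice, using 250 µL water and 1 h each time. Combine the two supernatants and spot 5 µg sugar. Include controls de-esterified with Na₂CO₃ at pH 11.

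5. Probe with 2F4, which requires calcium. Use 20 mM Tris-HCl, pH 8.2, with 0.5 mM CaCl₂ and 150 mM NaCl. Support it with LM18 or JIM5, since LM19 barely responds and LM20 does not change. Your 24 h harvest is a good place to see the increase.

You can offer stimulation of existing enzyme, lost on extraction, as one possible explanation. Easier release of already de-esterified pectin, together with easier enzyme diffusion in salty gels, is another. Your measurements will not settle that, and the blots cover only one soluble fraction. Give the committee three panels, showing the extracts, the paired gels and the blots, and leave the mechanism open.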